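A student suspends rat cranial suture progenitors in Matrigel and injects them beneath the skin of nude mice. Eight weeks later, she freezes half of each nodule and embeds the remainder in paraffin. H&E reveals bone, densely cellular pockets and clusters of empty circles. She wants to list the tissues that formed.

Stain the circles before naming them.

**1. Which stains does she need?**
She needs perilipin on paraffin sections and Oil Red O on frozen ones, each beside identically processed fat.

**2. Why is H&E insufficient?**
Dissolved fat and lingering Matrigel can both look empty. Perilipin rims with lipid staining establish adipocytes. If both stains are negative and the controls work, the circles are probably gel.

**3. Can she list marrow?**
Inflammation also fills pockets with cells. She should find blood precursors, megakaryocytes and sinusoids resembling those in native marrow before writing "marrow-like."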